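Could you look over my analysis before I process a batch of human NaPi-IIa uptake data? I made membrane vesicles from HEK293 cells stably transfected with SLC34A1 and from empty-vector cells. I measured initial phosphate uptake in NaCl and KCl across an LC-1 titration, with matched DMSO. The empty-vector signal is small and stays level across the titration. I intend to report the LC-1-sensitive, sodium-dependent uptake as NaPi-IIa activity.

Your analysis suits this preparation. LC-1 sensitivity becomes ambiguous when a membrane also contains active NaPi-IIb or NaPi-IIc, because the compound inhibits the whole SLC34 family. Vesicles from human kidney have that mixture and require a selective inhibitor such as BAY-767. Yours come from cells given only NaPi-IIa, and the empty-vector control shows that the host supplies no detectable LC-1-sensitive uptake.

1. At each concentration, subtract uptake in KCl from uptake in NaCl, and normalize to protein and time.
2. Plot the titration and choose a concentration on the plateau, staying within the 100 µM solubility limit. If the curve is still falling there, treat the inhibited amount as a lower bound.
3. Take the corrected vehicle rate, V, minus the corrected LC-1 rate, P, as NaPi-IIa activity. For a percentage of sodium-dependent uptake, use 100 × (V − P)/V.
4. Average technical replicates first, then summarize across independent vesicle preparations.

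You can label the result NaPi-IIa activity as you intended, with no additional inhibitor.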